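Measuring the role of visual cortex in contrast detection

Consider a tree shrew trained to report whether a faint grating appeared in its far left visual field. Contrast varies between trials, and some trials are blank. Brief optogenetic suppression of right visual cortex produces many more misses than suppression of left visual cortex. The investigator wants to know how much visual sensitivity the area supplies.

Calling this difference lost vision could greatly overstate the area's role. Contralateral suppression can favor "no" and ipsilateral suppression "yes", so neither provides a neutral reference. Interleave both with bilateral suppression, matching light per site, and fit logit P(yes) = b0 + b1 × contrast for each. Against laser-off trials, check that opposing shifts in b0 and false alarms cancel bilaterally. If so, the bilateral fall in b1 estimates the sensory contribution, which may be small. Support comes from mouse whisker tasks and is inconsistent across laboratories, so test cancellation in each new preparation.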